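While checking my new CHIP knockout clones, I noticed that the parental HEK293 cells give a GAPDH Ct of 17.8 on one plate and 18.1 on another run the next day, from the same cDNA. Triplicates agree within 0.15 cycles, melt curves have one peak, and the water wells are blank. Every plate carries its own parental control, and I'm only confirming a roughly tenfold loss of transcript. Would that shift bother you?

No, that wouldn't bother me. A 0.3 cycle difference between days is ordinary run-to-run variation, easily produced by a fresh master mix, slight pipetting differences or the software choosing a different threshold. Your tight triplicates, single melt peaks and blank water wells all say the assay is behaving.

Because each plate has its own parental control, a plate-wide shift cancels in the delta delta Ct calculation. Even uncorrected, 0.3 cycles is only about 1.2-fold, whereas your tenfold loss is about 3.3 cycles. Compare each clone with the parental sample on its own plate and carry on.

If a clone shows less transcript loss than expected, don't discard it on that basis, since frameshifted transcripts can escape nonsense-mediated decay. Sequencing the edit and blotting for CHIP will settle whether it's a knockout.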